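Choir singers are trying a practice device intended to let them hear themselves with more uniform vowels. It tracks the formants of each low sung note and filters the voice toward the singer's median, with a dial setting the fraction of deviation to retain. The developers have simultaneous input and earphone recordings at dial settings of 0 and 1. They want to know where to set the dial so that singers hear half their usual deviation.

Let x be a note's formant deviation and g the dial setting. The device requests gx, but imperfect tracking and filtering deliver h = gx + e. If e has zero mean and is uncorrelated with x, then

mean |h|² = g² × mean |x|² + mean |e|².

At large gains the first term dominates, so magnification can look accurate. As g approaches zero, the error term survives. Since x is itself small, that remainder can be substantial. In speech it can be around half the original distance, though singing needs its own measurement.

Therefore estimate h from the earphone audio. Track both channels independently offline over 40–60% of each vowel. Convert the first two formants to c = 1200 × log2(F / baseline median), using each singer's offline median for that vowel and window. With D = sqrt(c1² + c2²), the retained fraction is R = mean earphone D / mean input D.

Verify that setting 1 gives R near 1, and check for mistracking and offsets. Then leave the dial near 0 unless R there falls clearly short of 0.5.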